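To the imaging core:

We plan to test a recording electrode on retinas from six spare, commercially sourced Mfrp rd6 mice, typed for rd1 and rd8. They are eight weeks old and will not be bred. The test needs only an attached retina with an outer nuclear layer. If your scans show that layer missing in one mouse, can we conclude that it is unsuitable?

A purchased strain can carry unlisted defects, which mislead when their effects are attributed to the listed one. In rd6 stock, Pde6b rd10 can do this. It lies in exon 13, is missed by rd1 testing, and destroys the outer nuclear layer by six weeks in homozygotes. Anyone studying MFRP therefore needs founder genotyping and early scans.

Your mouse might well have rd10, but you are attributing nothing to MFRP. A missing layer makes the animal unsuitable whatever caused the loss, and no genotype could change that decision. Book the routine scans, and use the mice whose retinas are attached and retain the layer.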